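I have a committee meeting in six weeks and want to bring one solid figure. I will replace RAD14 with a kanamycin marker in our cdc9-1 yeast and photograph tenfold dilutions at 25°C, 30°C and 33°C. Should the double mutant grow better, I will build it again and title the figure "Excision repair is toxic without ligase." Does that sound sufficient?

That title would describe cells as lacking ligase when they may well have it. This double mutant retains the protein at restrictive temperature, even when rebuilt.

Confirm growth using fresh tetrads. Take wild type, cdc9-1 and the scored doubles to mid-log at 25°C, shift for three hours to 35°C and separately to your rescue temperature, and blot ligase with a loading control. Include rad2Δ on your plates; it doesn't rescue cdc9-1, which argues against your explanation. If the doubles hold more ligase, title the figure "Rescue is associated with restored ligase."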